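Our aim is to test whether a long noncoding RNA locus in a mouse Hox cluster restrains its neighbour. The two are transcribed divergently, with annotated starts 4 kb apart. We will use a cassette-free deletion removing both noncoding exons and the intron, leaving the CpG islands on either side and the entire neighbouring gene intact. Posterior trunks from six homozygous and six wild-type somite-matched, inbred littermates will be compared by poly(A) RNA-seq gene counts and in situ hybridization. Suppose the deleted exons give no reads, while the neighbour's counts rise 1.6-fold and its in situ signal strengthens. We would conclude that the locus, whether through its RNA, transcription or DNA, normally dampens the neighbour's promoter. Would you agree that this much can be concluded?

The claim requires that the increase be real, result from loss of the locus, and reflect greater activity of the neighbour's own promoter.

Inbred, somite-matched littermates control for background and stage, and the stronger in situ signal argues against a mere dissection difference. No cassette remains to supply a foreign promoter, and the missing exon reads confirm the deletion. Provided the 1.6-fold rise is consistent across embryos, there is more RNA containing the neighbour's sequence.

Gene counts stand in for promoter activity when a gene is an isolated unit whose transcripts begin at the same place in both genotypes. A Hox cluster is densely transcribed on both strands, and a deletion changes what lies next to what. Because the two genes diverge, the deleted segment lies upstream of the neighbour. The CpG island at its far side is retained and now sits closer, potentially little more than 4 kb away. Such islands often initiate transcription in both directions, and any termination or splicing signals in the deleted DNA are gone. Transcription from that island could therefore run or splice into the neighbour and use its intact polyadenylation site.

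Such RNA would survive poly(A) selection, add to the gene counts and bind the in situ probe, so agreement between the assays does not exclude it. Nor does the absence of deleted-exon reads, and 4 kb is no obstacle to a polymerase. Read-through is only a possibility, but it could produce every observation with the neighbour's promoter unchanged.

The two explanations predict different transcript structures. Read-through should give mutant-specific coverage on the neighbour's strand across the deletion junction and intervening DNA, or splice junctions from upstream. Derepression should give more transcripts beginning at the normal start.

The supported conclusion is therefore only that the deletion increases RNA containing the neighbour's sequence. Before claiming that the locus dampens the promoter, inspect the existing reads for upstream extension, and confirm by a quantitative capped 5′-end assay that transcripts from the normal start increase.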